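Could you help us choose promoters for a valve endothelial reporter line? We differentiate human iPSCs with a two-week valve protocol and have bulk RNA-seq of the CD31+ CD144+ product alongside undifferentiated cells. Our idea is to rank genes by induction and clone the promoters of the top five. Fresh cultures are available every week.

First, re-sort fresh cultures into live CD144+ LEPR+ CLDN5− endocardial cells and CD144+ CLDN5+ vascular cells. Your existing samples pool both, so a top-ranked promoter could report vessels. Use antibodies against extracellular epitopes, and confirm CLDN5 staining on living vascular cells. Avoid selecting with NPR3, which valve endothelium lacks.

Because this separation is lightly tested, verify ART4 enrichment and PDGFB depletion by qPCR. Then sequence both fractions and rank genes by endocardial over vascular expression. Chamber endocardium shares the gate, so check your candidates against fetal valve data before cloning.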